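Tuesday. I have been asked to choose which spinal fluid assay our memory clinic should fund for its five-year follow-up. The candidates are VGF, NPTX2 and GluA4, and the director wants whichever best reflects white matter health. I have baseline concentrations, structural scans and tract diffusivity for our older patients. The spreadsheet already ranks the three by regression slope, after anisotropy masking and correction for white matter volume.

That ranking could reward whichever protein best tracks ventricle size. Roomy ventricles may both lower concentrations and push diffusivity up through fluid contamination, and neither existing precaution excludes that.

Before choosing, I'll regress ventricular on intracranial volume, standardize the residuals, and enter them into each candidate's tract models with the patients unchanged. Then I'll compare slopes and intervals, computing 1 − (new slope/old slope). I'll favor a candidate whose slope holds. If one collapses, I can't distinguish it from enlargement, although I may have adjusted away real disease too.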